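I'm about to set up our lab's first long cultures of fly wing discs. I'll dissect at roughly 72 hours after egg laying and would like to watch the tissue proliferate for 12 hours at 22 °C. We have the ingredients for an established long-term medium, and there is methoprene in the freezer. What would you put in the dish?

Most people would start with the established medium, perhaps adding methoprene for such young tissue. Skip the methoprene, which gave no noticeable benefit at this stage, and add adenosine deaminase at 8.3 ng/ml. Expect it to improve your cultures, although the evidence is practical experience only.

Should growth stall, compare sibling discs in enzyme and in vehicle before deciding that the tissue stops naturally. Use one medium batch, do this on two days, and score mitoses at 8–12 hours. Keep the enzyme if those discs do better.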